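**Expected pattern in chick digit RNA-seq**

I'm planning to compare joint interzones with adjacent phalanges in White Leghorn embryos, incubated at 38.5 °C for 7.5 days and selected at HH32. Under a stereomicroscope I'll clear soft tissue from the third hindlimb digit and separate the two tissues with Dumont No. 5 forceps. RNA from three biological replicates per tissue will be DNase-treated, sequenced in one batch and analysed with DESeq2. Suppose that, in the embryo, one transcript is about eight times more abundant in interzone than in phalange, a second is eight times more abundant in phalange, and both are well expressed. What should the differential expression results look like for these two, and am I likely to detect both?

I start from what bulk RNA-seq and DESeq2 were built for: separable samples with adequate RNA, in which most genes don't shift in one direction. Interzone and phalange are closely related, cell-rich tissues, and at HH32 the cartilage is unmineralised, so extraction and normalisation should behave normally with a library method suited to small samples.

Separability is less certain, because forceps won't follow the boundary exactly. Could hypertrophic chondrocytes get into the interzone samples? Hypertrophy begins at the middle of each element, away from the joint, and is at most barely starting in these phalanges. Any carryover would mostly be immature cartilage, which would shrink the contrast. If each sample drew 10% of its RNA from the other tissue, eightfold would become about 4.3-fold, and at 20% it would still be about 2.8-fold. I'd need roughly 30% mixing both ways to fall below twofold, which seems unlikely with careful dissection.

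So I expect you to detect both, with adjusted P values below 0.05. With interzone as the numerator, the first should have a positive log2 fold change and the second a negative one, ideally +3 and −3, and more realistically about 2 to 3 in magnitude.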